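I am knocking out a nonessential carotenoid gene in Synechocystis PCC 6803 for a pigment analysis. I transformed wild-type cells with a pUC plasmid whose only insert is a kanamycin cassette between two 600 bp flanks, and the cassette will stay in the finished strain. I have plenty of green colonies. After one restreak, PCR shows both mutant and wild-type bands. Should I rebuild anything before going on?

Keep your construct and continue segregating. Mixed bands would prompt a redesign if you were relying on inducible Cas9 for markerless editing. There, a weak promoter can leave too little nuclease for about twenty chromosome copies, and the remedy is Ptrc with its full leader and tight riboswitch B. Your plasmid carries only flanks and a resistance cassette. With no nuclease, there is no leak or induced output to balance, and antibiotic selection does the enriching.

The cassette initially recombines into only some chromosome copies, so two bands are normal this early. Restreak several single colonies on BG-11 with increasing kanamycin, for example 10, 25 and then 50 µg/mL. Expect several rounds over some weeks. Test with flanking primers and with a pair inside the deleted region, using wild-type DNA as a positive control. Once the wild-type product disappears, grow the clones without antibiotic and confirm that it does not return.

A pUC plasmid does not replicate in this host, so no curing step is needed. Freeze the verified clones and begin your pigment analysis.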